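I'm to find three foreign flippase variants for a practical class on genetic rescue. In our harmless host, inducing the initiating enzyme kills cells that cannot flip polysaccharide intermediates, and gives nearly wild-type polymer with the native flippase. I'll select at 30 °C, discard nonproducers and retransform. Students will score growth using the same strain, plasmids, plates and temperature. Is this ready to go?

Growth is a generous measure, and outcomes that need only partial function can conceal big deficits. An old mouse's ear can emit nearly youthful sounds with many of its hair cells missing, possibly because the rest are enough. My variants could be similarly marginal. Those selected under induced initiation often fail at native expression, however good the strain's yield with its own flippase.

For that to hurt, though, someone must ask more of them than the selection did. The class will repeat exactly the conditions under which I confirm rescue, so even a weak variant will serve. I'll run the plan as written and freeze three that rescue clearly on retransformation.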